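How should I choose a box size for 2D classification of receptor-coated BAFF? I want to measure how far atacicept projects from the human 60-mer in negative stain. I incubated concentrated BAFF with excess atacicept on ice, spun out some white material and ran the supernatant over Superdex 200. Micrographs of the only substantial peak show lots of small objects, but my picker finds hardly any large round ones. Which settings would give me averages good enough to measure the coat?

You are probably imaging free atacicept, which no picking setting can fix. Check that peak for BAFF by SDS-PAGE. Almost all of this complex can precipitate on ice, so the white material probably held your particles. It looks permanently crosslinked, but it dissolves at room temperature.

If you saved it, warm it in 20 mM HEPES pH 8.2, 130 mM NaCl. Otherwise, remix at about 3 mg/ml BAFF and 30 mg/ml atacicept, and confirm that a chilled drop clears on rewarming. Ice the batch for an hour, spin at 4°C and dissolve the pellet in room-temperature buffer. Any further spin, the column and the fractions must also stay at room temperature. Take the early peak, verify both proteins on a gel and stain at about 20 µg/ml with 2% uranyl formate.

Expect diameters near 340 Å with the coat and 220 Å without it, so a box around 550 Å is a sensible start. The apparent coat thickness is half the difference between your own coated and bare diameters. Exclude clumps, which can elute alongside single particles.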